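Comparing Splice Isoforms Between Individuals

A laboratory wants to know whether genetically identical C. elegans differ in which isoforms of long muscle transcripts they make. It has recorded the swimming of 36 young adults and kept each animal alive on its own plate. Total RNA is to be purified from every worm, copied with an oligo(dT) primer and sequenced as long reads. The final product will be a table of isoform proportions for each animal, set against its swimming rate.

An oligo(dT)-primed read extends from the poly(A) tail only as far as the first break in the RNA. Broken transcripts lose the upstream exons that distinguish isoforms, and uneven breakage can pass for differences between animals.

The decisive choice is therefore how to open the cuticle. The customary warm incubation in detergent and proteinase K can substantially degrade RNA, probably because nucleases act during slow lysis. Later shearing and column purification cannot repair it, and the yield still looks normal. Bead-milling intact worms without any digestion recovers about as much RNA and leaves it essentially intact.

Use a TissueLyser and RNeasy columns, treating these conditions as starting points.

1. Give each worm a mill-compatible tube containing a 5 mm RNase-free steel bead and 350 µL of RLT buffer with 1% beta-mercaptoethanol, which rapidly inactivates nucleases.
2. Add the washed worm in minimal liquid and confirm its transfer.
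3. Mill immediately at room temperature for 2 minutes at 20–30 Hz. Reverse the rack and repeat.
4. Centrifuge at full speed for 3 minutes and collect the supernatant.
5. Freeze it at −80°C, or add an equal volume of 70% ethanol and purify on the column, eluting in the smallest permitted volume.

Settle the conditions beforehand on three pools of about 30 worms. Measure yield by fluorometry and integrity by capillary electrophoresis, aiming for sharp ribosomal peaks and an RNA Quality Number of at least 8. Remaining carcasses or low yield call for longer milling or smaller beads. Poor integrity calls for less delay and warming.

The evidence for integrity is limited and comes from pools. One worm gives too little RNA for dependable routine checks, so warn the sequencing facility. Extract a control pool alongside the individuals, and inspect each animal's cDNA sizes and gene-body coverage before calculating isoform proportions.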